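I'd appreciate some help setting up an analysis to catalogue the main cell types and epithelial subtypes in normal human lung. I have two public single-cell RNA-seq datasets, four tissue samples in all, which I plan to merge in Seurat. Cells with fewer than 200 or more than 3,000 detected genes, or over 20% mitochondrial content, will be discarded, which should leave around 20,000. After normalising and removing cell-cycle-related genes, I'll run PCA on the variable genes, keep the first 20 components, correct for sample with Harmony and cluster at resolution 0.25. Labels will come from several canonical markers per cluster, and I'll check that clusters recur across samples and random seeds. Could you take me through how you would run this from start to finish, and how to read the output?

Let's start with what differs between our samples besides cell type: donor, dissociation, and probably chemistry and depth. The same 3,000-gene ceiling needn't remove the same cells from each. In deeper libraries it can discard healthy epithelial cells and macrophages, and a loss shared by all samples would pass our recurrence check. It would have to remove nearly a whole population to change the catalogue, so distorted proportions are likelier. We'll inspect the discarded cells and raise the ceiling if they look like coherent single types.

Could division stage drive the clusters? That would need many cycling cells, whereas normal adult lung is mostly quiescent, lineage differences are large, and we're removing cycle genes. At most, we'd expect one small MKI67-positive group.

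So we can run the plan. We harmonise gene names, merge raw counts, filter, flag doublets per sample, normalise, select variable genes without the cycle genes, scale and run PCA. We then run Harmony and use its 20 dimensions for neighbours, clustering and UMAP, reading markers from uncorrected normalised expression.

We should see roughly 10 to 15 clusters, including T cells (CD3D), NK cells (GNLY), B cells (MS4A1), macrophages (MARCO), monocytes (FCN1), mast cells (TPSAB1), endothelium (CLDN5) and fibroblasts (DCN). Reclustering the EPCAM-positive cells should sharpen alveolar type 1 (AGER), type 2 (SFTPC), club (SCGB1A1), ciliated (FOXJ1) and, if sampled, basal cells (KRT5). We trust clusters with several concordant markers that recur across samples and seeds, and read their sizes as recovery rather than tissue abundance.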